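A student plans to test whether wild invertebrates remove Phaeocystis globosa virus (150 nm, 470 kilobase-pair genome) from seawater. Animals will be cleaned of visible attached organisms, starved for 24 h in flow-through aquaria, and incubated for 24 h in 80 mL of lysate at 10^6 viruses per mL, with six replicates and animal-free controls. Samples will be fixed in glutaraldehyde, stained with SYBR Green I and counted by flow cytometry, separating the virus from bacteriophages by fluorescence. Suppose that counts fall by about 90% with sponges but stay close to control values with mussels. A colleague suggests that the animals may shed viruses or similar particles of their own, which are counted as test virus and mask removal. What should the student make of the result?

The student should conclude that the sponges removed about 90% of the virus in 24 hours, while the mussels removed little or none under these conditions. Shedding is very unlikely to change either conclusion.

For the sponges, any shed particles counted as test virus would raise the final count. They could make removal look smaller, but could not produce the fall.

For the mussels, masking is possible in principle, so its required size matters. Each vessel starts with 8 × 10^7 viruses. To hide sponge-like removal, the mussels would have to add roughly 7 × 10^7 particles or more within the test virus's counting gate. With a 470 kilobase-pair genome, this virus stains brightly and forms a distinct cluster, whereas most phages and small animal viruses are much dimmer, and bacteria and debris generally differ in scatter and fluorescence. Cleaning and a day in flowing water also reduce carried-in material. Finally, release would have to balance removal closely enough to leave counts near control values across six replicates, which would be a considerable coincidence.

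The contrast also fits how the animals feed. Mussel gills retain particles of a few micrometres efficiently but capture free 150 nm particles poorly, while sponges can capture submicrometre particles with their collar cells. Relative to the animal-free controls, the sponges reduced the virus about tenfold and the mussels had no appreciable effect.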